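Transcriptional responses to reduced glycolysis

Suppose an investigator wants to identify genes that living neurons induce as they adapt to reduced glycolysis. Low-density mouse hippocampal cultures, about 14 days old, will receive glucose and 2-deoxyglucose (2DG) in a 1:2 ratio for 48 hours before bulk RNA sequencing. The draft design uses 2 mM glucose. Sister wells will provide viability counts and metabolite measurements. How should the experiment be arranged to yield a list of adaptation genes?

Before collecting any RNA, choose the absolute sugar concentrations, starting at 10 mM glucose with 20 mM 2DG. In these cultures that mixture leaves survival at control levels for up to 96 hours. Lowering both sugars at the same ratio progressively increases death at 48 hours. Although the evidence is too limited to define a threshold, the direction argues against the drafted 2/4 mM.

The choice determines what the gene list means. RNA from a dying culture reflects injury and a changed population of cells as well as adaptation, and bulk sequencing cannot cleanly separate these. A pilot with 2 mM glucose alone would give false reassurance, since that causes no clear extra death.

The treatment is qualified in the following order.

1. Compare 10/20 mM with normal medium and with 10 mM glucose plus 20 mM mannitol, the osmotic control. The mixture works in Neurobasal A with B-27, but its tolerance in other media is not established.
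2. Across independent preparations, determine the fraction of Hoechst-positive nuclei that are also propidium iodide-positive, at both 48 and 96 hours.
3. Correct the medium if the mannitol control shows excess death. If death is confined to the mixture, examine several absolute concentrations at 1:2 with a control for each. Neither dilution nor exceeding 10/20 mM can be assumed safe.
4. Confirm in the selected mixture that NADH/NAD+ is lower than in its matched control after two hours, an indirect sign of inhibition.
5. Harvest all three conditions at 48 hours, and identify responsive genes by comparing the mixture with the mannitol control within preparations.

Some expression changes could follow altered activity, since 10/20 mM weakens evoked excitatory currents in isolated neurons and reduces firing in dense networks. The resulting genes are therefore candidates for adaptation. Submit samples for sequencing only from a mixture that inhibits glycolysis and matches its controls for survival.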